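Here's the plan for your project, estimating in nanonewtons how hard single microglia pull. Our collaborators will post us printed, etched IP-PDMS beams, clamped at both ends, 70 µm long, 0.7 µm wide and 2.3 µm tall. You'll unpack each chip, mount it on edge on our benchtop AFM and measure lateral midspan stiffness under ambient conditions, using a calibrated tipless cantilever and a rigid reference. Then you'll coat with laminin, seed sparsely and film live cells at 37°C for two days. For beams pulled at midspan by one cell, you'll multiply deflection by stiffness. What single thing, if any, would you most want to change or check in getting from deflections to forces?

The camera gives me only a displacement, so I need to know whether the beam a cell pulls still has the stiffness I measured. A beam that has slackened would look just like a stronger cell.

The calibrated cantilever and rigid reference take care of instrument compliance, and mounting on edge loads the correct axis. Selecting single cells at midspan matches the loading position. Laminin should be too thin and soft to add much. That leaves the move from room air to warm medium.

Taking a modulus of about 15 MPa from memory, I get a bending stiffness, 192EI/L³, of roughly 0.5 nN/µm. But with both ends clamped, axial stress matters too. The buckling strain is about 3.3 times the square of width over length, or only 0.03%. If this resin expands like ordinary silicone, warming by 15°C on a rigid chip gives around 0.4%, over ten times that, and any swelling adds to it.

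Could printing shrinkage protect me? It may leave enough tension to keep the beams straight, but then tension dominates their stiffness. A 0.4% strain changes the axial force by about 100 nN, and the associated stiffness, roughly 4T/L, by several nN/µm. A beam could therefore soften substantially while looking perfectly straight, and cell-free beams would not warn me. Expansion of the supports could alter this further, so I can't calculate a correction without knowing the prestress. Stretching also makes the response nonlinear, potentially once deflections approach the beam's width.

The risk I can't dismiss is a systematic force error, possibly severalfold, from calibrating in the wrong environment. I'd move the AFM calibration to laminin-coated beams equilibrated in medium at 37°C, and convert using the measured force-deflection curve over the range the cells produce. I'd repeat it on a few beams after two days' soaking to see whether it holds throughout filming.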